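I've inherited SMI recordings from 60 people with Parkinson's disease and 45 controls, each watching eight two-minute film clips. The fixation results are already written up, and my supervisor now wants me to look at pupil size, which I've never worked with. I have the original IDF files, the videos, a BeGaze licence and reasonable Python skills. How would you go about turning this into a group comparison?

I'd compare how strongly and quickly each group's pupils follow brightness changes in the films. Light will dominate your signal, and a reduced, slower light reflex is well documented in Parkinson's. Make response strength your primary outcome before looking at group differences.

Export sample-level data from BeGaze, including timestamps, each eye's pupil size and event labels, gaze position and stimulus messages. Check the sampling rate and whether size is in millimetres or pixels, since pixels vary with head distance. Plot a few people from each group first.

Mark zeros, blinks and implausible jumps as missing, padding gaps by 100 ms. Interpolate gaps under about 500 ms, low-pass filter at 4 Hz and resample to the video frame rate. Drop clips with over 30% missing before interpolation, and compare losses between groups, because tremor and drooping lids can affect tracking. Count those losses in the eye you analyse, even for clips that passed the fixation screening, since SMI's tracking ratio doesn't count blinks as lost and long dropouts can be labelled as blinks. As a starting rule, also drop clips with a "blink" over five seconds.

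Next, use OpenCV to estimate each frame's luminance from linearised RGB, both overall and within about five degrees of gaze. Check alignment at a dark-to-bright cut, where constriction should begin within roughly 200 to 400 ms. Discard each clip's first five seconds, then regress each person's pupil trace on log luminance at lags of zero to three seconds, using ridge regression (MNE's ReceptiveField works well). Include gaze position, since pupils appear smaller when viewed obliquely. Each resulting response curve gives you an amplitude and a time to peak.

Compare those values between groups, one per person, adjusting for age and mean pupil size. Get the medication records too, as dopaminergic drugs, anticholinergics and antidepressants affect pupils, and confirm that both groups had the same screen and room lighting.

If the fits are noisy, simply average responses around the largest brightness increases, subtracting a 200 ms baseline. If your supervisor is more interested in arousal, compare what remains after removing the light response during independently rated emotional scenes, treating that as exploratory.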